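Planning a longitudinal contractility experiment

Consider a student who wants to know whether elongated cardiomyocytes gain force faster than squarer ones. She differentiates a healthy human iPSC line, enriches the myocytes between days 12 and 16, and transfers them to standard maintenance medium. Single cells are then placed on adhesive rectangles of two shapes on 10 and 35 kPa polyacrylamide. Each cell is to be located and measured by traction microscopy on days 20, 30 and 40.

The significant detail is the transfer on day 16, which commits isolated cells to more than three weeks on glucose. Such medium is adequate for one measurement near day 20, when it yields larger and more forceful cells. Over longer periods, those cells tend to weaken and are lost sooner, above all on stiff substrates. Cells maintained on lactate typically gain a little force on soft gels and hold steady on stiff ones.

The student should therefore omit the transfer. The enrichment medium, consisting of glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, serves until day 40 when changed every two days. For replating around day 17, it is supplemented for 24 hours with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Roughly two thirds of cells may still be lost on soft gels, so retention should accompany every force trajectory.

This practice rests on limited evidence, and reports conflict. It should be verified against glucose medium in the local line, at both stiffnesses, over the whole time course.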